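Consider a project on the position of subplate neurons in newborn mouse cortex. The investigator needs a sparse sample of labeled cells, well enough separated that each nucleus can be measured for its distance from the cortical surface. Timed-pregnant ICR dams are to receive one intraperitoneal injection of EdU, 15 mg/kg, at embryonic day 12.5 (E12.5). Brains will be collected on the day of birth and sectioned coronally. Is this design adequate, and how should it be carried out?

Each dam receives only one injection, and the project asks only for a sample of cells. A single pulse at E12.5 yields labeled newborns in ICR mice, so the design can be used as it stands.

Survival becomes a scheduling problem when investigators inject repeatedly to catch all the cells born over a day. In ICR mice, six injections four hours apart at E10.5–E11.5 allow somewhat more than half of the pups to reach adulthood. Frequent injections at E11.5–E12.5, probably at the same intervals, leave almost all stillborn or abandoned. A project needing both broad labeling of that later day and live offspring should use four injections of 15 mg/kg, six hours apart.

That four-dose schedule labels several times more subplate neurons than one pulse at E12.5, but the extra cells would serve no purpose here. The investigator wants well-separated nuclei, and further injections would add drug exposure and handling. The ordinary procedure is as follows.

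1. Pair the mice and check for mating plugs each morning. Count noon on the day a plug is found as E0.5.
2. At noon twelve days later, weigh the dam and calculate the dose at 15 mg/kg. A 40 g dam receives 0.6 mg of EdU.
3. Give the dose intraperitoneally, once, and return her to her cage with routine care.
4. Check for delivery, which comes about a week later, and collect the pups on the day of birth.
5. Fix and section the brains, detect EdU with the standard click reaction, and counterstain the nuclei to identify the cortical layers.
6. Measure the depth of each labeled subplate nucleus, recording the pup and litter it came from.

Describe the measured cells as a sample whose precursors were copying DNA within a few hours of the injection. That is the sample this project requires, and the investigator should proceed with the single pulse.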